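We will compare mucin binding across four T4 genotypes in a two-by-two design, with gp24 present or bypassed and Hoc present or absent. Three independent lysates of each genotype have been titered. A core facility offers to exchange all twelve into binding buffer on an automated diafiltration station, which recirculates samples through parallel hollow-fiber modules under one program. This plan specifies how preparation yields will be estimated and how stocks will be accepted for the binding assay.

A final titer reflects both volume change and survival, so yield will be calculated per lysate as (final titer × final volume)/(initial titer × initial volume). We will not pool genotypes, because losing gp24 and Hoc together can make T4 sensitive to pumped filtration. That combination will default to gravity size exclusion, with the void-volume peak collected. Since evidence is slight and may not transfer between instruments, mutants will enter the station only after repeated pilots at the intended settings, with wild-type and unpumped controls, recover enough infectious phage for the assay.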